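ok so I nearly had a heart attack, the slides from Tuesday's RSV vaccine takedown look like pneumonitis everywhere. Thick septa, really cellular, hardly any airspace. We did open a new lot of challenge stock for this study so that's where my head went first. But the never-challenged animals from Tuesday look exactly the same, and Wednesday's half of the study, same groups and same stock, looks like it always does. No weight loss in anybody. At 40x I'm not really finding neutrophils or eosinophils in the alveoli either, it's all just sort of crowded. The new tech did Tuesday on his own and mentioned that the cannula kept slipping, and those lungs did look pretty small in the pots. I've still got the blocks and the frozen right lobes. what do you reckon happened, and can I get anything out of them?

Those lungs were almost certainly underinflated with fixative. Collapsed alveolar walls stack together and look thick and cellular, mimicking interstitial pneumonitis. The slipping cannula, small lungs and lack of exudate all fit, and Tuesday's unchallenged animals plus Wednesday's normal results clear the new stock.

You can probably rescue a fair amount:

1. Show a pathologist Tuesday's and Wednesday's unchallenged slides side by side. Folded septa without an infiltrate should settle it in minutes.
2. Cut a few deeper levels, since some regions may have filled better. You can't reinflate embedded tissue, so try two or three blocks before recutting everything.
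3. Score what survives collapse, blind to group. Peribronchiolar and perivascular cuffing, epithelial damage and airway mucus are often readable. Mark interstitial pneumonitis and alveolitis as not evaluable in collapsed areas, rather than zero, using one adequacy rule for both days.
4. Use the frozen right lobes for viral titers and cytokine RT-qPCR as planned. They should be unaffected, provided they were tied off or removed before any formalin went in, so check that with him. Thawing and inflating them won't give useful alveolar histology.

Use Wednesday for the main alveolar scores, and include necropsy day in the analysis of anything you pool. Luckily, you have every group on both days. The catch is that alveolitis is the key enhancement readout and you now have half the numbers, so check that Wednesday's positive control separates clearly from the mocks and that enough vaccinated animals had breakthrough. If either falls short, or the study is pivotal, repeat just the essential groups with controls. Record it as a technical deviation either way.

Before the next takedown, have him practice on spare carcasses, tying the cannula in with suture and filling with formalin at 20 to 25 cm of fluid pressure until the lobe edges expand. He should then tie off the trachea and fix for at least 24 hours. A lung that stays small can usually be recannulated and filled on the spot, so have someone look before it goes in the pot.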